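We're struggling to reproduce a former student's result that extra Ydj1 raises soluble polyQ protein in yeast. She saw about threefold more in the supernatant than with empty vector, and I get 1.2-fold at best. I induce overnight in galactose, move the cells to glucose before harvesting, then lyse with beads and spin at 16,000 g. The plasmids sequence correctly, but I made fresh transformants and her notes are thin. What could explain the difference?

My first suspect is the time in glucose. Once polyQ synthesis stops, the soluble pool changes through aggregation, degradation and dilution by growth, so different harvest times can give quite different ratios. If Ydj1 is also on a GAL promoter, its excess is being diluted too. Overnight induction may also produce mature aggregates that Ydj1 can do little about. Pregrow in selective raffinose, add 2 percent galactose in log phase, and compare 4 to 6 hours of induction with overnight, harvesting each after 0, 1 and 3 hours in glucose.

Next is the prion state of your fresh transformants. PolyQ aggregation in yeast depends strongly on [PIN+], also called [RNQ+], and Ydj1's effects can vary with the prion variant. If your empty vector control is already mostly soluble, there is no room for a threefold rise. Check whether Rnq1 pellets, and test three or four independent transformants alongside her frozen strain, if it survives.

Third, you may have less Ydj1 or more polyQ than she did, since correct sequences don't guarantee matching copy number or expression. Blot for both, keep selection throughout, and confirm that the polyQ band is the expected size, because repeats can contract in yeast.

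Finally, 16,000 g leaves small aggregates in the supernatant, so detergent, bead beating and spin time all affect what counts as soluble. Clear debris at about 500 g, then split one lysate between 16,000 g for 15 minutes and 100,000 g for 30 minutes. Run total, supernatant and pellet with a dilution series, since saturated bands can flatten threefold to nearly nothing. SDS-resistant polyQ sticks in the wells, so a filter trap is a useful cross-check.

I'd start with the time course and use those lysates for the other checks. Ask her about the glucose timing and for her raw blots. If her own strain gives 1.2-fold across these conditions, the original effect may have been clone-specific or overestimated.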